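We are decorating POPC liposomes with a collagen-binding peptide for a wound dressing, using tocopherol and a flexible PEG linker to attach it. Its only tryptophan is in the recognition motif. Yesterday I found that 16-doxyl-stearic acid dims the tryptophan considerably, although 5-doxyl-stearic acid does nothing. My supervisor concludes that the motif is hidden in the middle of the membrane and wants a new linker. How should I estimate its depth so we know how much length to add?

Hold off on the synthesis, because the motif may already be in water. A tryptophan among the lipid tails would normally be dimmed by both probes. A response to 16-doxyl alone can come from a surface residue, probably because that label snorkels up to the headgroups. Any depth you calculated could be 1–2 nm too great, so do not calculate one.

The most useful experiment is an acrylamide titration. Prepare tagged and untagged peptide, each with and without liposomes, and excite at 290 nm. Plot unquenched over quenched intensity against acrylamide concentration and fit I₀/I = 1 + Ksv[Q]. If the motif is hidden, liposomes should greatly lower the slope Ksv. If about three-fifths or more remains, exposure is plausible. The untagged samples matter because even a nonbinder can lose nearly a third.

Scan emission from those samples before adding acrylamide. Insertion generally makes tryptophan brighter and bluer. Exposure is more likely if it emits near 350 nm, hardly changes in brightness, or moves red, as can happen when tocopherol clusters that shielded it disperse into the membrane.

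Next, rule out peptide that simply failed to attach. Stain liposomes with di-8-ANEPPS and follow R, the 455/525 nm excitation ratio at 670 nm emission, as peptide concentration [P] rises. Fit R/R₀ = 1 + A[P]/(Kd + [P]). Here R₀ is the starting ratio, A the fractional change at saturation, and Kd the apparent dissociation constant.

Also verify probe incorporation. Snorkeling is an inference from a narrow range of conjugates and leaves the missing 5-doxyl response partly unexplained.

Binding with continued accessibility puts tocopherol in the membrane and tryptophan at or just above the headgroups, removing your reason to redesign. Accept burial only if strong acrylamide protection comes with matching spectral changes. For now, tell your supervisor that depth is undetermined and the surface is your working model.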